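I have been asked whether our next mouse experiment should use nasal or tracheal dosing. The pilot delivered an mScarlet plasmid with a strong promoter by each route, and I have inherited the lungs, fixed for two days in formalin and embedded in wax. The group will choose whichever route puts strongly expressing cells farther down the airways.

That choice needs a map, and plentiful mScarlet may still glow, sparing me two days of staining. I'll dewax in xylene, rehydrate through graded ethanol, mount in DAPI antifade and take widefield images beside a reporter-negative lung at identical settings. I'll skip heat retrieval, which could erase the remaining fluorescence. Labs differ on how well reporters survive, so I'll check a known positive against its immunostained neighbor. Wherever deep airways look dim or empty, I'll stain the adjacent section before counting that against a route.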